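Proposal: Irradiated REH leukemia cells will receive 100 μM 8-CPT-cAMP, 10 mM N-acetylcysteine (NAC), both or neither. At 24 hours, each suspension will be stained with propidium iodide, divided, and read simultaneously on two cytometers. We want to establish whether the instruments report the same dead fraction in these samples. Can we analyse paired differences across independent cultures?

Review: Continued dying between readings would ordinarily be the worry, but simultaneous acquisition removes it. The design also includes a scavenger that may do more than scavenge, which misleads whenever its whole effect is ascribed to its nominal target. Iodide used to strip peroxide from petals, for example, also raises their superoxide signal by an unknown route, leaving shape changes ambiguous.

Here NAC and 8-CPT-cAMP together will cause apoptosis even without radiation. In a study of mechanism, that would falsely suggest that protection depends on oxidants. You, however, assign the deaths to no cause. Both cytometers sample the same suspension, so its true dead fraction is the same for each, whatever killed the cells.

Keep the treatments and the paired analysis. Plot each difference against the pair's mean, and report bias and limits of agreement, with the NAC-plus-agonist samples included.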